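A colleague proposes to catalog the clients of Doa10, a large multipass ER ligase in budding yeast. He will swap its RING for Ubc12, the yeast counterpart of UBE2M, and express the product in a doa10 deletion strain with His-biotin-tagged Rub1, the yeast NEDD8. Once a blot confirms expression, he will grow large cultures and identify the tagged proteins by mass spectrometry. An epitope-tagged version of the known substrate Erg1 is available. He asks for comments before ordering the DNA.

Most people would begin with this same swap, hoping to preserve the ligase's location and substrate contacts. Its weakness is that everything rides on one fusion, checked only for expression. With mammalian AMFR, the equivalent construct is expressed and nevertheless labels poorly. Short fusions of AMFR's cytosolic CUE region label better and reach a membrane-anchored substrate, for reasons that remain unknown.

That order of performance is not established in yeast or for Doa10, which has no CUE domain and can recognize some clients within the membrane. The long fusion could be the better one here. I recommend finding out at small scale, with these revisions.

First, he should order several RING-free cytosolic fragments fused to Ubc12 along with the proposed construct. This is the most important change.

Second, he should express the set side by side with tagged Rub1 in the deletion strain. Unfused Doa10 supplies a baseline, and free Ubc12 and a binding-defective fusion account for tagging that is independent of binding.

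Third, the expression blot should be joined by blots for total Rub1 conjugates and Rub1-modified Erg1. More conjugates without Erg1 modification would be inconclusive, since they could be background or the fragment could be missing Erg1's binding site.

Fourth, he should screen two constructs that pass both tests, if two exist, using nickel followed by streptavidin purification. Recovery of known partners is the useful check on each list. A greater or smaller hit count says nothing decisive about specificity, and Doa10 peptides probably derive from the bait.

Finally, new clients need endogenous co-immunoprecipitation, binding tests with purified proteins, and denaturing ubiquitination assays with and without Doa10 overexpression.

I support growing large cultures for any fusion that increases total conjugates and modifies Erg1. Without such a fusion, he should redesign before scaling up.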